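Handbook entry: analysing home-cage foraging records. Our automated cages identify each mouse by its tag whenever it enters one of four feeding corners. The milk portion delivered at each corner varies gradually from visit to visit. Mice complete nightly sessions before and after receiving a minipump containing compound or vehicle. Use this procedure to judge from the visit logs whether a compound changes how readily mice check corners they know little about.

1. Estimate each corner's expected portion μ by Kalman filtering, because portions drift.

2. Build a visit trace, which is the essential step. Zero H each session, then update all corners after each visit: H ← (1 − α)H + αv, with v = 1 for the visited corner and 0 elsewhere. A last-visit bonus misses older habits, which then pass for reluctance to enter uncertain corners.

3. Set U to the number of different corners entered since this one, using 3 if unvisited. This simple tally can rival Kalman uncertainty.

4. Predict each visit from the preceding values with P ∝ exp[β(μ + φU + ρH)], so that reward, exploration and habit have separate terms.

5. Fit hierarchical before-to-after shifts in β, φ, ρ and logit α, and contrast compound with vehicle. Free both ρ and α, because weaker or shorter habits can disguise a drop in φ.

6. Cross-validate trace versus last visit and tally versus Kalman uncertainty, because neither advantage is assured in these cages. If α stays near 1 throughout, the last-visit bonus is enough.

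7. Simulate habit-only effects and refit, to confirm that they do not leak into φ.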